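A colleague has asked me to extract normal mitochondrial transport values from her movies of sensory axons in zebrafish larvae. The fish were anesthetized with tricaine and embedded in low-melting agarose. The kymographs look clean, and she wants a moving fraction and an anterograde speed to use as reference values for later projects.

Most people would average the tracks, assuming anesthesia at worst dampens everything. Yet in C. elegans touch neurons, 3 mM levamisole roughly doubles the moving fraction while reducing anterograde speed. I cannot transfer those effects to tricaine in fish, so I need a calibration.

If our animal protocol permits, I will compare drug-free restraint, tricaine in the usual mount, and that restraint plus tricaine, matching age and scoring. A shift shared by both tricaine groups implicates the drug. I will assess fraction and speed separately per fish. Until then, I will label her values as measured under tricaine.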